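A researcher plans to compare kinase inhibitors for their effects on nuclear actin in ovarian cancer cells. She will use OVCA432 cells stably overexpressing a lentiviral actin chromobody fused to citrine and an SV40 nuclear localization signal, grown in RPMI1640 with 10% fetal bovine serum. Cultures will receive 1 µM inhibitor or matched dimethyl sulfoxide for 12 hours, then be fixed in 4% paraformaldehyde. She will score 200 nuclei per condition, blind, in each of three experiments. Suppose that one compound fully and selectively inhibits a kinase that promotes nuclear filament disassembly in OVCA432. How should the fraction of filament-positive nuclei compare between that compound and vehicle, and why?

If this comparison misled despite matched vehicle and blind scoring, the likely source would be the reporter, which both groups share. A nuclear actin-binding probe could alter transcription, including through actin-dependent MRTF signalling, and make the line differ from its parent. To erase or reverse the result, however, it would have to disable this particular kinase pathway or its downstream machinery. Modest expression changes are plausible, but nothing here suggests such a specific loss, and general shifts affect both groups.

The chromobody could also carry actin into the nucleus or stabilise filaments, raising the baseline. This would hide the effect if nearly every vehicle nucleus were already positive, or if the filaments could no longer turn over. Chromobodies bind reversibly and generally permit actin turnover, so such severe interference is unlikely outside the brightest cells, and a ceiling would be evident in the vehicle counts. The absolute percentage should nevertheless be regarded as specific to the reporter line.

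The compound should give a higher fraction of filament-positive nuclei than vehicle. Inhibiting the kinase slows disassembly while assembly continues, so filaments persist longer and more nuclei contain detectable ones at fixation. Twelve hours is ample for that shift, whose size will depend on how much disassembly proceeds independently of the kinase.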